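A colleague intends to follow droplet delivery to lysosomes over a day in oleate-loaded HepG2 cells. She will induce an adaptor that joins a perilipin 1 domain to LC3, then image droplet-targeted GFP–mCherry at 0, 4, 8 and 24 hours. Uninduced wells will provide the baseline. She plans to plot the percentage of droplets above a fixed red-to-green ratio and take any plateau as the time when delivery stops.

Thresholding the ratio treats acidic as equal to delivered, yet tethering in HepG2 cells both dims lysosomal acidity signals and drives triglyceride out by exocytosis. She will see strong induction readily, but her curve will most likely run low by an uncertain margin, and a plateau need not mean that delivery has ended.

She should add tagged LAMP1 and a neutral lipid stain in their own channels. At every time point, she should determine the proportion of fully enclosed droplets that exceed her threshold in live cells, without selecting on LysoTracker. Ending each dish with a pH 4.5 clamp will show whether the reporter on failing droplets can respond. If many fail before clamping, plotting enclosure is the first remedy to attempt.

Neither plot includes expelled lipid, so matched wells need cell and medium triglyceride assays and surface LAMP1 staining. Her baseline should be an adaptor unable to bind LC3, since the perilipin 1 domain increases storage by itself.

She should make these additions before starting, and interpret no plateau without them.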